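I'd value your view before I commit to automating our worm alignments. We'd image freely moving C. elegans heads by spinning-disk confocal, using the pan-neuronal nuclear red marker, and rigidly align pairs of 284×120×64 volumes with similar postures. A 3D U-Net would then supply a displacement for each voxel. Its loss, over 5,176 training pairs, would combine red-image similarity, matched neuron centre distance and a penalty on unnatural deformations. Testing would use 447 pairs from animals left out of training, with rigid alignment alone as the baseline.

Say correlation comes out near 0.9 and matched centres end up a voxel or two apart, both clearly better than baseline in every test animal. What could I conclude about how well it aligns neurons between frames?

The correlation alone wouldn't persuade me, because nuclei look much alike. With a free displacement at every voxel, a network could in principle make a convincing image by sharing one neuron's pixels among its neighbours. Could that be happening with the results you describe?

Tearing a nucleus apart requires abrupt changes in displacement between adjacent voxels, which is what your deformation penalty discourages. The centre term also makes it costly to send a neuron to the wrong partner, however good the picture looks. More importantly, you measure that distance in animals the network has never seen. A nucleus is typically several voxels across at this sort of sampling, so sending much of it to a neighbour would generally pull its centre several voxels off target. To escape notice, the fragments would have to balance around the correct position, neuron after neuron, while the field stayed smooth. That isn't a credible explanation for errors of a voxel or two.

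Both methods also face the same 447 pairs, and the improvement appears in every animal, so a few easy recordings aren't carrying it.

You could conclude that the network aligns corresponding neurons to within a voxel or two on average, less than a nuclear diameter, and that it clearly outperforms rigid alignment in new animals. That holds for frames with similar postures under your imaging conditions, which is the job you need done. I'd go ahead and automate it.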